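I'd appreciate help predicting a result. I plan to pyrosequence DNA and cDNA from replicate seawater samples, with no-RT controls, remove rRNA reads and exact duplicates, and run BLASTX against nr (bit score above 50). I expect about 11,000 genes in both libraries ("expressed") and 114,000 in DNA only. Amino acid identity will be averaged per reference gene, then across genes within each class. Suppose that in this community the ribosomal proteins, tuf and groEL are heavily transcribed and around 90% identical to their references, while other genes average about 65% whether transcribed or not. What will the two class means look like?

The averaging scheme largely determines the outcome. Each reference gene counts once, so a tuf gene with a thousand reads weighs no more than a gene with one. If a fraction f of a class consists of the conserved genes, its mean identity is 65 + 25f percent.

The main concern is that ribosomal proteins, tuf and groEL will concentrate in the expressed class and imitate a general link between expression and conservation. They number only about 55 to 60 per genome, although nr contains separate versions from many organisms, so several hundred to perhaps a thousand could plausibly appear among the 11,000 expressed references. At 300 genes, the class mean would be 65.7%, and at 1,000 it would be 67.3%. A five-point rise would require 2,200 such genes, and a ten-point rise would require 4,400, or 40% of the class. The enrichment is real, but is unlikely to reach that scale. In the DNA-only class, even 1,000 such genes would add only about 0.2 points.

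Library preparation could matter if it leaves cDNA reads shorter than DNA reads, because short alignments need higher identity to exceed 50 bits. Every expressed gene also has DNA reads, so calculating identity from DNA reads in both classes removes that difference. The other steps have little leverage: reverse transcription errors are tiny beside 35% divergence, duplicate removal mainly changes read counts, and the no-RT controls check for DNA carryover.

The two means should therefore be close, at roughly 66 to 67% for expressed genes and about 65% for DNA-only genes. The expressed distribution should have a small additional peak near 90%, and removing the ribosomal proteins, tuf and groEL should bring both means to about 65%. These genes alone would be unlikely to produce a large gap.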